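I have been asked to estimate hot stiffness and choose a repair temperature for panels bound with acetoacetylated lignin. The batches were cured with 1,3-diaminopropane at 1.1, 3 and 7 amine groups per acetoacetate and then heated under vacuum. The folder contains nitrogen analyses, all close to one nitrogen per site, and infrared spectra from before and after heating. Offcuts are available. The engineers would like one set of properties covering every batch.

These nitrogen figures come from burning whatever stayed in the binder, so bridges and dead ends contribute alike. At high feed, many diamines initially bind through just one nitrogen. A long diamine would go on to form bridges as the surplus was removed, Tg would plateau, and pooling the batches would be reasonable.

Here, though, three spacer atoms plus three make a six-membered ring. The loose amine can apparently close onto its own enamine, leaving an aminal that outlasts the vacuum treatment and ties no chains together. If I convert nitrogen into crosslink density, I will probably overrate the stiffness and Tg of the two richer batches.

My first priority is therefore to keep the batches separate and measure rubbery modulus or swelling on each. I will also record Tg and its width, since a broad transition means softening starts early.

Next I will reread the spectra. Enamine absorbs near 1649 and 1597 cm⁻¹. Renewed ester absorption at 1739 cm⁻¹ with a band near 1238 cm⁻¹ would point toward rings, while a ketone band at 1714 cm⁻¹ would indicate unreacted sites. Lignin has overlapping bands, so I need an uncured reference.

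Repair depends on bond exchange, which a large excess may also suppress. Using fast scanning calorimetry, I will cool at 0.005–0.1 K/s, heat at 50–1000 K/s, and seek a second endotherm above the glass transition. For each event at temperature T and heating rate β, plotting ln(β/T²) against 1/T gives a slope of −Ea/R. Exchange should have the much smaller barrier, roughly a third as large. Where that event is missing, I will not promise repairability.

For future panels I will recommend a longer diamine or a feed of 1.0–1.2. The mechanism is only inferred, and from another polyol, so I will check closely spaced feeds from 1 to 2.5 against a long diamine control.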